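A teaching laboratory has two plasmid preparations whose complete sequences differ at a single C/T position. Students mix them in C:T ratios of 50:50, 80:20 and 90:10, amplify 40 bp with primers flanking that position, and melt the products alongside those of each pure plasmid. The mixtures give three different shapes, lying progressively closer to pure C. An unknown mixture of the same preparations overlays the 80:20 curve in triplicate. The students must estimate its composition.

Question 1. When would several mixed-allele curve shapes cast doubt on an assay?

They would do so among diploid heterozygotes, which all start with equal amounts of each allele. A variant under a primer on one chromosome, even at the 5' end, can delay its amplification and shift the curve toward the other homozygote. Persistent extra shapes would justify sequencing the primer sites and replacing the assay if they varied.

Question 2. Could that explain these curves?

It could not, because the plasmids differ only at the target, which lies between the primers. Their binding sites are identical. The shapes reflect the ratios that the students pipetted. For an allele fraction p, random reannealing gives a heteroduplex fraction of 2p(1-p), so the standards should contain about 50%, 32% and 18% heteroduplex.

Question 3. What should the students report?

They should read the unknown directly against the standards and report roughly 80% C and 20% T. Comparing the whole normalised curve matters, since the reverse ratio would give the same heteroduplex fraction but a cooler main transition. The primers need no changes.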